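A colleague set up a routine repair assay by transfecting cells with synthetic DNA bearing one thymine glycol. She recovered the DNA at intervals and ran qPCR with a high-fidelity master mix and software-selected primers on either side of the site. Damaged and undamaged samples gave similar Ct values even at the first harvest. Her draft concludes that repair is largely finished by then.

These Ct values cannot establish repair, because polymerases can copy through unrepaired thymine glycol. Redesign one primer to cover the lesion, with its penultimate base an A opposite the damage and its 3′ end one nucleotide beyond. Replace the master mix with non-proofreading Taq as well. Expect that combination to delay damaged templates by about five to six cycles, whereas proofreading leaves roughly one. Since the best endpoint may vary with sequence, check positions −1 through +2 on pure damaged and undamaged DNA before repeating the time course.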